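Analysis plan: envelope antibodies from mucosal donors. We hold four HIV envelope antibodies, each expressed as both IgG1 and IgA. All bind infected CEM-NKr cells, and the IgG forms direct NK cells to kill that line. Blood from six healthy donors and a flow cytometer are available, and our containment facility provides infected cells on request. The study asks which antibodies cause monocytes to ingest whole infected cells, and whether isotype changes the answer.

**Targets.** The main analysis will use primary CD4+ T cells. Reusing CEM-NKr would be convenient, but killing requires only contact, while ingestion requires the monocyte to surround its target. Even a well-infected line can produce a flat titration with active antibodies. Size is the probable cause, as CEM cells exceed monocytes in size and primary T cells are smaller.

**Procedure.**

1. CD4+ cells will be negatively selected, activated with phytohemagglutinin for 48 hours and used three to four days after infection. Preparations with 10–40% of viable cells p24-positive are adequate.
2. Each well will receive 30,000 targets and antibody at 0.05–1 µg/mL for 30 minutes at 37°C. Controls will contain matched irrelevant isotypes or no antibody.
3. We will add 90,000 dye-labeled monocytes, confirmed to carry the IgA receptor CD89, for three hours. Reading before two hours could miss specific uptake.
4. Cells will be washed, stained for surface CD3, fixed, permeabilized and stained for p24.

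**Endpoint.** The no-antibody wells will define the p24 gate. Specific phagocytosis is the percentage of dye-positive monocytes that are p24-positive with test antibody, minus that percentage with irrelevant antibody. IgA and IgG curves will be compared within each donor. We expect even a good antibody to make only a minority of monocytes positive, perhaps a tenth to a fifth.

**Verification.** Positive monocytes should be negative for surface CD3, since its presence suggests an attached T cell. We will image a subset to distinguish whole cells from virions and fragments.

**Uncertainty.** Findings on cell-line targets are mixed across laboratories, and size has not been isolated as the cause. Our dose and timing pilot will therefore include CEM-NKr alongside primary cells, with the same monocytes. No antibody will be classed as inactive on evidence from the line alone.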